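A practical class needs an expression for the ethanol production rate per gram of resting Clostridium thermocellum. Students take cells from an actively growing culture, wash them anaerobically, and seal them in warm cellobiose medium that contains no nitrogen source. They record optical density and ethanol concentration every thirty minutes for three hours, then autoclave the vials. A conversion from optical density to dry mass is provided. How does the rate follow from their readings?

Ethanol concentration P rises through the activity of biomass at concentration X, so dP/dt = qX, where q is the specific rate. Without nitrogen, X stays approximately constant, which the density readings can confirm. Integrating gives the mean rate:

q = (P₂ − P₁) / [X(t₂ − t₁)].

After roughly a day without nitrogen, fermentation itself stalls, so q would understate the cells' capacity and sulfur limitation would be preferable. These vials are finished in three hours. The students can therefore keep their medium and apply the formula directly.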